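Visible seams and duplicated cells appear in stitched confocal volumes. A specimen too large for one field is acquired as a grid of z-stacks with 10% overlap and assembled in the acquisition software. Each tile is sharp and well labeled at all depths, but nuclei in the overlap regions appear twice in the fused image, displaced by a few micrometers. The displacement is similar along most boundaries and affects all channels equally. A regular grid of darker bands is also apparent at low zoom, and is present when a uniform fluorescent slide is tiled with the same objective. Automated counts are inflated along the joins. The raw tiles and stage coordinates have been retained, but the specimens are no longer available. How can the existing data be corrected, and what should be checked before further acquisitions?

The existing data should be recoverable, because both faults can be corrected from the raw tiles. The consistent displacement suggests placement by stage coordinates with a small pixel-size or rotation error. The dark grid is uneven illumination or detection, as the uniform slide confirms.

- Correct shading first. Average several slide images taken with matching objective, zoom and channel, subtract the dark offset from both reference and tiles, and divide the tiles by the normalized reference. BaSiC can estimate the profile from the tiles if the settings have changed.
- Restitch in BigStitcher or Fiji's Grid/Collection stitching, using stage coordinates only as starting positions. Register the nuclear channel in 3D, optimize globally and apply the same transforms to all channels.
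- Inspect the overlaps before blending. If doubling persists, particularly at the corners, use affine registration with nuclei as interest points.
- Recount and confirm that cell density no longer peaks at the joins. As a fallback, segment tiles separately and retain only centroids on each tile's side of the registered overlap midline.

Before acquiring more, tile a calibration grid. Offsets along the direction of stage travel indicate a scale error, perpendicular offsets indicate rotation, and offsets alternating by row suggest backlash. Recalibrate accordingly, increase overlap to 15 to 20%, zoom in slightly to exclude the dim edges, and record flat-field references each session.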